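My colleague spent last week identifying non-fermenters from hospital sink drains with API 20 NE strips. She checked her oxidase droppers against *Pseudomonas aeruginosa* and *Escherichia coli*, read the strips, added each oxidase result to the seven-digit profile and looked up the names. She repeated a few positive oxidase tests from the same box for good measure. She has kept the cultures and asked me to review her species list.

The list needs one more check, because drains often harbor *Stenotrophomonas maltophilia*. This species can read oxidase positive with one product and negative with another. Since oxidase is built into the API profile, that single result could change the name despite a perfectly read strip. Her controls cover only clear-cut reactions, and repeats from the same box share any bias.

I would ask her to get another manufacturer's reagent and test both on the controls plus several confirmed *S. maltophilia*, ideally ten or more. Each pair of tests should come from one overnight blood agar culture and follow the respective reading times. Before revisiting the drain isolates, she should commit to the product that reads this species negative and still detects the positive control.

She can then retest her positives with the new reagent, record both readings and resolve conflicts by that rule. Only the oxidase value changes when she looks up the profile again. Results positive with both reagents stay, as true positive strains exist.

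The concern rests on limited MicroScan experience, so she should count how many readings and API names actually change.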